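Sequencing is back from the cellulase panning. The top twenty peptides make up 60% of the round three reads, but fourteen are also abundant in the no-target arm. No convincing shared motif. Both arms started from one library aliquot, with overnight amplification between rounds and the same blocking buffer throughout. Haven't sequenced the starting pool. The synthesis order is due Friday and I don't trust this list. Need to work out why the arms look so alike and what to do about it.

Most likely I've enriched fast growers. Both arms shared a starting pool, and overnight amplification compounds any growth advantage. Binders to the blocker or support come next, followed by clones that were already abundant in the library. I shouldn't order on abundance alone.

Today I'll rerank the whole dataset by target frequency over no-target frequency, adding a pseudocount and starting with cutoffs of about 50 reads and tenfold enrichment. The six unshared peptides have to pass too. Then I'll check the survivors in SAROTUP for known nuisance sequences and look again for motifs, though lacking one doesn't disqualify a binder.

I'll also send the starting pool, saved earlier rounds and a pool amplified without panning for sequencing. High starting counts mean library bias, a rise with amplification alone means growth advantage, and a rise only after panning in both arms means background binding.

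That probably won't be back by Friday, so the quicker test is an ELISA of 24 to 48 picked clones on cellulase, blocker and an unrelated protein, sequencing the specific ones. I'll order only convincing candidates plus a scrambled control, or postpone.

If nothing survives, I'll repan with depletion on the blocked support, alternating blockers and amplification cut to about 4.5 hours, sequencing both arms after every round.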